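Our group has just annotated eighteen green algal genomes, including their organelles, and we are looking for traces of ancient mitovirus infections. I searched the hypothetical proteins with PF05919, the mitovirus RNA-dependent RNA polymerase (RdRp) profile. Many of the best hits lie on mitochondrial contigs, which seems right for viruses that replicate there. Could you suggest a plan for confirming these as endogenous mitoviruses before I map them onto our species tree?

Mitochondria also harbour group II intron proteins, which belong to the reverse transcriptase (RT) family. Sequences of that kind have been included in the alignment behind PF05919, so neither the location nor a high score proves viral ancestry.

Make a phylogeny of your release's source alignment and identify the RdRp and RT clades from members with established functions. If both are there, turn each into its own profile. For every algal hit, take the RdRp bit score minus the RT bit score, and continue only with positive results. Test known proteins of both types that you kept out of training to see which differences are too narrow to trust. If the alignment is clean, you should still compare your hits with RTs.

Remove any survivors that look like RTs by BLAST or PalmScan. Seek two further lines of support, such as a PalmScan RdRp core and a BLASTP score above 50 bits against a known RdRp, and include RTs in the candidate tree. Map only those loci that pass and have algal flanking DNA.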